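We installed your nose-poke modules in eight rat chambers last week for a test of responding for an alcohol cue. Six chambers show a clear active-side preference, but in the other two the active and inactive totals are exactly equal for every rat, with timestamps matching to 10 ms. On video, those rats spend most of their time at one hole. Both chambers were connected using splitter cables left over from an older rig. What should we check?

The splitter cables are almost certainly sending one hole's signal to both inputs, or joining the two signal lines. With the chamber empty, open the input test screen and block each beam in turn. Each should trigger only its own input.

- If both register, power down, connect each module to its own input with a standard cable, and retest. Older splitters can fit while having different wiring.
- If duplication persists, check that active and inactive are assigned to different inputs in the software.
- If the mapping is correct, swap in modules from a working chamber to separate a module fault from an interface fault.

Exclude the affected counts or rescore them from video, and check whether inactive pokes also triggered the cue, since that would affect any retest of those rats.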